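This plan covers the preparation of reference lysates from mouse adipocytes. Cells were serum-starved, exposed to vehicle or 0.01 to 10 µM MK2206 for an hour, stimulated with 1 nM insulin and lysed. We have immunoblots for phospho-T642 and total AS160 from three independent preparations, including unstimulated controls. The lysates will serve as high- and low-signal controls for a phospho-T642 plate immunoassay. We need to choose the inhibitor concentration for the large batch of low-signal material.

These band intensities arise when insulin activates Akt, Akt phosphorylates AS160 at T642, and an antibody detects the modified site. They can mislead when used to infer Glut4 translocation, which MK2206 may abolish while considerable phosphorylation remains. Evidence for that gap is mixed, and a trafficking study would need to check it, choose its dose from surface Glut4 and confirm rescue with Akt2-W80A.

Here the lysates are controls for a phospho-T642 assay. The blot measures exactly the property we need, and no cell function is being inferred. We will therefore choose the dose by ordinary densitometry.

Using exposures in the linear range, we will subtract background, divide phospho-T642 by total AS160 and express each value relative to insulin with vehicle. We will plot the three preparations against concentration and select the lowest dose at which the signal reaches its floor, or the dose giving the weakest signal if there is no plateau. Total AS160 must remain stable. An aliquot will be checked in the plate assay for clear separation from the high control before we scale up.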